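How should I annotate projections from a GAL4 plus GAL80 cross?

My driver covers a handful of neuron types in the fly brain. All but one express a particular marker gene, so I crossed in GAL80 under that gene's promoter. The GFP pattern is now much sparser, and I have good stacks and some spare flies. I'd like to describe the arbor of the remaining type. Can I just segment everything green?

Best answer: First find out which cells actually went dark. GAL80 can silence one group and fail in another even though both express your marker, probably because GAL80 and GAL4 levels vary. A sparser pattern may still contain several types, and segmenting it all would credit your target with their branches.

1. List every type in the parent driver. Cross one off only when counterstained brains show it has no reporter. This is the step that matters most.
2. Identify the labeled somata in each brain by position and marker staining.
3. Trace any unwanted cells first, using their known single-cell anatomy. One missing fiber doesn't prove that a cell is unlabeled.
4. Tentatively give the leftover branches to your target, and leave inseparable stretches unassigned.
5. Verify the arbor, especially its tips, with independent, narrower drivers. Check those for extra cells too.

This only works if the unwanted cells have known, distinguishable shapes. Where labeled types share a tract, you need cleaner labeling. If the counterstains show that your target is labeled alone, go ahead and segment it all.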